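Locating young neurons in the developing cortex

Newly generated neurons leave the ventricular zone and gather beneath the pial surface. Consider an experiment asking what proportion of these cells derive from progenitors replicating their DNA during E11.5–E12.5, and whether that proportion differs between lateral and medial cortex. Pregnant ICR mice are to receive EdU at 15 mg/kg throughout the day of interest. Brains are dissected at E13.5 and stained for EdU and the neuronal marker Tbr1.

An injection schedule has to serve the age at which tissue is needed. When offspring must grow up, closely spaced EdU injections at this stage can cause overwhelming stillbirth and abandonment, and the interval has to be widened. Here the brains are taken at E13.5, well before delivery. Perinatal survival places no limit on the design, and conventional frequent dosing is appropriate.

The reasoning is that EdU remains available only briefly after each injection. A progenitor escapes labeling if its whole S phase falls between pulses, so a short interval gives the most complete record.

First, time the pregnancies, taking noon on the day of the plug as E0.5. Starting at midday on E11.5, give six intraperitoneal doses of 15 mg/kg at four-hour intervals, ending at 08:00 the next morning. Prepare single-dose and vehicle-only pregnancies alongside them.

Second, dissect all groups at the same hour on E13.5. Note the number and size of live embryos, fix the brains, and cut coronal sections. Develop the EdU signal and stain for Tbr1 with a nuclear counterstain.

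Third, confirm that the tissue is sound. Early collection does not remove toxicity to dividing cells, so compare cortical thickness and cell death with the vehicle group. Confirm also that repeated dosing labels substantially more neurons than one dose.

Fourth, place counting boxes of equal width in lateral and medial cortex at several rostrocaudal levels. In each region, calculate:

Labeled fraction = cells positive for both EdU and Tbr1 ÷ all Tbr1-positive cells.

Take the lateral minus medial difference within each embryo, and summarize it by litter, using several litters as independent replicates.

The labeled population includes descendants of progenitors that divided again after the last dose. It therefore identifies neurons whose lineage passed through S phase in the window, which is a somewhat broader group than neurons born within it.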